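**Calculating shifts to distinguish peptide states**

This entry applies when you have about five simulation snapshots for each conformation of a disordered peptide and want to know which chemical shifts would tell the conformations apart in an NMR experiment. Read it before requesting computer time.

1. Run empirical predictors first, because they are cheap and discriminate at least as well as DFT.
2. Examine every nucleus, because atom type predicts little. Require a gap between means exceeding 3.29 pooled standard deviations.
3. Default to continuum-only DFT if more is needed. For compact versus extended proline-rich chains, explicit waters improve amide proton shifts but destroy most separation.
4. Trial preselected residues with and without waters, because outcomes vary by lab. Keep waters where useful separation remains, and omit them if it consistently falls.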